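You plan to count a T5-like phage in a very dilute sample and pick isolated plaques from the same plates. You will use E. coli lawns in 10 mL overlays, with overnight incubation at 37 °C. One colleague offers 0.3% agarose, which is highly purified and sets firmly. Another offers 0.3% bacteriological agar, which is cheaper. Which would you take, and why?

Model answer: The options match in concentration but differ in strength, and the result depends on something moving within them. Weight per volume doesn't say how easily a network can be crossed. The property that makes a dilute gel convenient to handle may also cancel the benefit of diluting it.

For phage spreading through a lawn, the stronger agarose gel is probably the greater barrier, although that explanation is inferred. The practical effect with a T5-like phage is that plaques can be half as wide, with about a third of the count lost. A sparse sample would look sparser, and offer fewer, smaller targets for picking.

I would take the agar, at 3 g per liter over a 1.5% base. I would not firm it up to 0.5–0.75%, where titers can fall severalfold. Using a plentiful stock of the same phage, I would first test 0.2%, 0.3% and 0.5% agar in duplicate across three independent runs. Provided that the counts at 0.2% and 0.3% agree, I would commit the dilute sample to 0.3%.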